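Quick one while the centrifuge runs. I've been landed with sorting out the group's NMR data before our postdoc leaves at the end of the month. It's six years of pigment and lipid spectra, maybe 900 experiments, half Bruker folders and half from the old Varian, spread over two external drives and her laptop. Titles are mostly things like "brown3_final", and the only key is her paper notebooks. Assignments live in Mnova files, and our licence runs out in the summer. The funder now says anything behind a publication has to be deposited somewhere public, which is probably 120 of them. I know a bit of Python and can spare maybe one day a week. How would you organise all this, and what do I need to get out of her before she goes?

Spend her remaining time linking spectra to samples, since almost everything else can wait. First copy all three sources to backed-up university storage and keep that copy read-only.

Next, use Python and nmrglue to build a spreadsheet with one row per experiment, pulling date, nucleus, solvent and pulse sequence from acqus (Bruker) or procpar (Varian). Add paths and titles, hash the raw data to spot duplicates, and sort by date to match her notebooks.

From her, in priority order, you need:

- The 120 published experiments matched to compound, paper, figure, notebook page and Mnova file.
- Scanned notebooks, with her naming habits explained.
- Identities for unpublished work worth keeping, and locations of surviving samples.
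- A lasting email address and her ORCID.

Have her try ten rows this week, then check you can trace them unaided. Give each experiment a permanent ID in the spreadsheet and leave the original names alone.

Before the licence expires, export assignments as CSV, structures as MOL files with matching atom numbering, and spectra as JCAMP-DX and annotated PDFs.

Finally, deposit one dataset per paper, including raw data, exports and a README. I'd use nmrXiv, which is built for NMR, though Zenodo is easier for poorly defined mixtures. Both provide DOIs. The remainder can simply stay indexed and archived.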